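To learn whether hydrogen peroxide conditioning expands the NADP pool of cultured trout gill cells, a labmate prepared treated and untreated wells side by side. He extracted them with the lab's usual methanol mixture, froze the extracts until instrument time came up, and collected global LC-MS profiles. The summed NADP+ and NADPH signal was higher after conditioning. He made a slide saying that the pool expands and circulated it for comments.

Most people would first normalize to protein and reinject the frozen extracts beside standards. Neither step brings back cofactor that has already decayed. Both forms are prone to loss and interconversion, and peroxide treatment may change the chemistry governing those processes, as well as ion suppression. Even side-by-side controls can therefore yield the wrong sign. There is no established typical size for this bias, so my review asked for a direct check.

He should begin by seeing whether precursors, pentose phosphate intermediates and NADP-dependent products fit an expansion. A mismatch would add doubt, although a match would leave the claim provisional.

The decisive work is a new harvest of about five wells per condition, with companion wells for protein. As soon as the medium is off, the cells need cold 40:40:20 acetonitrile:methanol:water plus 0.1 M formic acid. About three minutes on ice quenches the enzymes. Each 100 µL then needs roughly 9 µL of 15% ammonium bicarbonate to spare NADPH further acid exposure. Cold centrifugation and targeted LC-MS must follow that day, with each form read against its own fresh curve, preferably with isotopic standards present from extraction onward.

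To show that this works in gill cells, he should extract spare wells of both conditions with solvent spiked with one form at a time. That reveals conversion and gives recovery as (spiked result − unspiked result) / amount added. The conditions must differ far less in recovery than in the pool he reports.

The revised slide should display both forms, each replicate's summed moles per protein, and the fold change with a confidence interval. The validated assay takes precedence, with any discrepancy stated.

If the answer is contested, overnight [1,2-13C]glucose labeling is useful because peroxide engages the pentose phosphate pathway. The lactate M+1/M+2 ratio, corrected for natural isotopes, approximates oxidative flux relative to glycolysis, without measuring the pool. Where feasible, he should also test whether lowering cellular peroxide reverses the effect.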